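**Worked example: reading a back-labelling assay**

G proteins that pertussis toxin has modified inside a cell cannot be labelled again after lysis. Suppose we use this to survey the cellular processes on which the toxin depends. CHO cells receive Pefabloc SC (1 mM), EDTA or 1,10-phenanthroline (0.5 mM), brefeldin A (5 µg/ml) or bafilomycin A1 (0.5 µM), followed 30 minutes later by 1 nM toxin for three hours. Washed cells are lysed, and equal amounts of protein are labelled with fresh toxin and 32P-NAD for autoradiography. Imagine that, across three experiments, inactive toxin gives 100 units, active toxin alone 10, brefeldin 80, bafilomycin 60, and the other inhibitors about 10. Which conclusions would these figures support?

The signal measures G protein left unmodified in the cell, so higher values mean protection. Across the 90-unit window, brefeldin preserves about 78% of the substrate otherwise modified, and bafilomycin about 56%.

Direct inhibition of the toxin's enzyme could mimic a trafficking block. However, neither compound resembles NAD or is an expected ADP-ribosyltransferase inhibitor, and both are used at ordinary concentrations for their known targets. Any inhibitor carried through washing would lower the labelling, whereas these raise it. The other three give no protection to explain. This alternative is therefore unlikely.

The negative results carry less weight. Toxin alone modifies about 90% of the substrate, so modest slowing could be hidden at this endpoint. EDTA also stays outside cells and is largely occupied by the medium's calcium and magnesium, and nothing here confirms that the other two inhibitors reached their targets.

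The figures support intoxication that depends on a functioning Golgi, consistent with retrograde transport to the endoplasmic reticulum, and at least partly on acidified compartments. They give no evidence that serine proteases or metalloproteases are required under these conditions, although they do not exclude cleavage of the toxin or a minor contribution from it.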